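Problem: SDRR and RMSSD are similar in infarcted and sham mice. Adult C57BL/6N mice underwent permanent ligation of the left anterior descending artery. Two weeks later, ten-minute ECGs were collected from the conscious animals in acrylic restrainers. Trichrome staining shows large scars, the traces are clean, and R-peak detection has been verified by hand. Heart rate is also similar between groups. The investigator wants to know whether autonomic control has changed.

Likely cause: The healthy baseline is too low to reveal a decline. Restraint leaves C57BL/6 mice with a rapid, very regular heartbeat, so even extensive infarcts may change neither index. Adding animals will not create room for a fall. C57BL/6 × 129/Sv F1 hybrids have about three to four times as much variability, and infarction removes roughly 60–80% of it, bringing both backgrounds to similar values.

Remedy: Treat the present result as inconclusive, and select a background by its baseline in your restrainers.

1. Obtain F1 hybrids such as B6129SF1/J, using both sexes at three to six months. Avoid pure 129 mice, which are prone to ventricular rupture.

2. Before any surgery, acclimatise the hybrids and a few C57BL/6 mice as you intend to in the study, and record for ten minutes. Proceed only if hybrid variability is severalfold higher. This check matters because the pattern has not appeared in every laboratory.

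3. Record before and ten minutes after atropine (0.5 mg/kg) plus propranolol (1 mg/kg), given intraperitoneally. The strains should converge. A drop in RMSSD is insufficient by itself, since blockade roughly halves it in either strain.

4. Set group sizes from the pilot's spread. Assume a more modest decline than the one above, as its size in commercial hybrids against shams is uncertain.

5. Expect to lose about half of the infarcted animals. Buy 2.5 males or two females for each survivor required, and revise this as your own records accumulate.

6. Compare with shams on days 3, 7, 14 and 28. Omit day 1, when surgery and buprenorphine distort the recording.

Cautions: Similar heart rates do not prove similar autonomic tone, because chronic infarction slows the heart's intrinsic rate and may mask sympathetic acceleration. Telemetry can also show no change in C57BL/6, and longer habituation is an untested remedy.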